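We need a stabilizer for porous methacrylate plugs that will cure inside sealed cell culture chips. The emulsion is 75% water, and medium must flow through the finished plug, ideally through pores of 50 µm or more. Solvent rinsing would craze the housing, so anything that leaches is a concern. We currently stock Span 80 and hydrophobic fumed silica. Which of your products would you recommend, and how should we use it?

I'd use your hydrophobic fumed silica, which stays embedded, plus a little oil-soluble polymerizable surfactant. Silica alone gives large but usually closed pores, while Span 80 opens them but leaches.

- Disperse 3 wt% silica in the monomer, add initiator, then add two thirds of the water dropwise at about 400 rpm, shaking if it pools.
- Gently stir in surfactant diluted in monomer, then the remaining water. Compare 0.5, 1 and 2% of monomer weight. More generally improves flow but shrinks pores. Adding it first can destabilize the emulsion, and adding it last can leave pores closed. This varies between systems, so also try it last at equal dose.
- Cure in spare chips and check flow, since connecting windows are much smaller than pores. Look for monomer crazing too.
- Flush with warm water, then medium, for several days, and test the final eluate on your cells.

If flow stays poor, use silica with about 5% Span 80, then cure, ethanol-wash and dry the plugs externally before sealing them in.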